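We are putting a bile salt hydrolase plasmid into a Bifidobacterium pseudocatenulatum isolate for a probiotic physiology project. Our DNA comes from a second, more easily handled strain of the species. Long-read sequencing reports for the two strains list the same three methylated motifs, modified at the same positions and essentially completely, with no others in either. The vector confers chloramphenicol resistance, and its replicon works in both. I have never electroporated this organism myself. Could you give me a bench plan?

Use the plasmid from your second strain as planned.

Borrowing a donor causes trouble when its methylation differs from the recipient's, which is possible even within a species. The plasmid can then transform worse than unmethylated DNA, and dam⁻ dcm⁻ E. coli is the safer host. Your sequencing reports show matching patterns, so this DNA should already carry the marks that the recipient uses to protect its own chromosome. Passing it through E. coli would remove that protection.

1. Confirm the construct and measure its concentration. Keep the DNA in water or a low-salt buffer to avoid arcing.
2. Grow the recipient anaerobically in MRS with cysteine and 0.2 M sucrose to an OD600 of 0.3–0.4.
3. Chill the culture, wash the cells twice in cold 10% glycerol, and concentrate them 75-fold. A 75 mL culture gives 1 mL of suspension.
4. Mix 100 µL of cells with 250 ng of plasmid and hold on ice for 15 minutes. Set up three such tubes, plus a no-DNA control to reveal background resistance.
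5. Pulse each sample for about 5 ms in a chilled 1 mm cuvette, starting at 1.5 kV.
6. Add 0.9 mL of broth and recover anaerobically for 2.5 hours at 37°C.
7. Spread measured volumes on agar containing 10 µg/mL chloramphenicol, provided that this suppresses your untransformed isolate. Incubate anaerobically for two to three days.
8. Calculate efficiency as colonies ÷ (micrograms used × fraction plated). If you plate 100 µL of the 1 mL recovery, divide the count by 0.25 × 0.1.
9. Restreak several colonies and confirm the plasmid by PCR.

These are starting conditions and have not been proven optimal for every strain. If colonies are scarce, check survival after the pulse and tune the voltage, changing one setting at a time.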